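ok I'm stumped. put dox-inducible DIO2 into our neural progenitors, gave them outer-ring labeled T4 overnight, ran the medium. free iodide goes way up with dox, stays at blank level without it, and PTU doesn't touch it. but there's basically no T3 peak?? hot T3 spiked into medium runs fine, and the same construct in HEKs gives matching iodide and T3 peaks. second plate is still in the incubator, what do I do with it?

My bet is that DIO2 works but the T3 never reaches the medium. Neural progenitors may retain the T3 they make, though that is unproven. Endogenous DIO3, often high in these cells, could also destroy it. DIO3 also turns T4 into rT3, which DIO2 deiodinates, releasing iodide without making T3.

Use the second plate to separate these:

- Save unlabeled pellets, with and without dox. Sonicate and assay with hot T4, 20 mM DTT and cold T3, then extract the whole reaction, so detection doesn't depend on export.
- Sample medium at about 1, 3, 6 and 24 hours, with and without dox. Extract the cells in ethanol to catch retained T3, and run everything against rT3 and 3,3'-T2 standards.
- Give other wells hot T3. Conversion to 3,3'-T2 indicates DIO3.
- Add about 1 µM cold T3 alongside hot T4 to compete for DIO3, which may rescue the peak. Skip iopanoic acid, since it also blocks DIO2.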